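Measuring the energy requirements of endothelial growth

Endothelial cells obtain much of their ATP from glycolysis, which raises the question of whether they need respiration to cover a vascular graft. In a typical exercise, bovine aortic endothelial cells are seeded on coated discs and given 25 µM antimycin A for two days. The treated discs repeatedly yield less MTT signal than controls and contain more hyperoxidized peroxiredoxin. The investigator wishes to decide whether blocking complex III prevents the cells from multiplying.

The decisive control is to repeat the treatment with independently sourced drug. Antimycin is a mixture obtained by fermentation, and micromolar doses may reveal activities that differ between lots even when the target is saturated. In H9c2 cardiomyoblasts, for example, 50 µM can produce arrest with one lot and little slowing with others, while peroxiredoxin hyperoxidation looks the same. Consistent repeats and a convincing blot can thus accompany a mistaken attribution.

1. Assemble about three lots from at least two suppliers. Note their numbers and retain some of each for checking future purchases.
2. Include all lots and vehicle in every independent experiment, across a range of doses. Add myxothiazol as an unrelated inhibitor if possible. Seed lightly enough that freely growing cells remain subconfluent.
3. Measure oxygen consumption to identify doses that block respiration for the whole exposure.
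4. Complete the comparison in a single serum batch and confirm it in another, since serum can change the response.
5. Count nuclei before and after treatment. Calculate doublings as log2(final count/initial count), and subtract the vehicle value for each lot. MTT can conceal cell loss if the remaining cells enlarge.
6. Measure EdU or BrdU incorporation. Use Annexin V/7-AAD to catch mild death that caspase-3 or TUNEL assays may miss.
7. Probe ATF4, CHOP and HO-1 with all lots on one membrane. Disproportionate induction should raise suspicion, although there is no validated threshold.
8. Show every lot individually. Assign arrest to complex III only when they agree at respiration-blocking doses. If cells multiply through a sustained block with any lot, inhibition alone is insufficient under these conditions.

The evidence for lot differences is narrow and comes from H9c2 cells. Their frequency, chemical cause and persistence at lower doses are unknown. Other cell types may be much less tolerant, so the endothelial result could be real, and this comparison is how to find out.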